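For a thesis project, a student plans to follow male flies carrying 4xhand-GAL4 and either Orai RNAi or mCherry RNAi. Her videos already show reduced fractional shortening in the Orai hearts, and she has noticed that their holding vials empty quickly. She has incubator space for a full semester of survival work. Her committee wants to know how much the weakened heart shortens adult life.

The usual approach is to age intact flies and subtract their median lifespans, but here that charges the heart with days lost through damaged wings.

**1. Why is the mCherry control insufficient?**

Unlike tinman, hand is also expressed in wing hearts, which circulate hemolymph through the wings. This probably explains why Orai knockdown with 4xhand-GAL4 leaves wings blistered or torn. Such flies may become trapped, whereas mCherry flies have sound wings. The apparent cardiac deficit can thus be around two and a half times too large.

**2. How should she obtain her estimate?**

The essential step is removing both wings from both genotypes on eclosion day. She should count that day as age zero, allowing for knockdown flies emerging about a day later. After separating sexes and logging wing damage, she should include flies whatever their wings look like, since picking normal ones may select weak knockdown. Under brief, equal CO₂ exposure, she can snip near the hinge with spring scissors, avoiding the halteres, legs and thorax.

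Recovered flies go into vials of ten or fewer at 25 °C. Every three days she supplies fresh food and records dead and stuck flies. She needs three or more independent cohorts of about 30 per genotype, and more if pilots vary widely. Each cohort's deficit is its wingless control median minus its wingless knockdown median, read from Kaplan–Meier curves.

**3. How can she test the interpretation?**

She should age winged groups simultaneously and subtract the wingless deficit from theirs to estimate the wings' share. This matters because the inflation figure has thin support and trapping remains unproven. She should also repeat the knockdown with wing-sparing tinC-GAL4, expecting a deficit near the wingless one, and compare contractility between drivers. Earlier death despite a milder heart defect suggests a noncardiac cause. Even clipped flies may have effects in other tissues expressing the driver.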